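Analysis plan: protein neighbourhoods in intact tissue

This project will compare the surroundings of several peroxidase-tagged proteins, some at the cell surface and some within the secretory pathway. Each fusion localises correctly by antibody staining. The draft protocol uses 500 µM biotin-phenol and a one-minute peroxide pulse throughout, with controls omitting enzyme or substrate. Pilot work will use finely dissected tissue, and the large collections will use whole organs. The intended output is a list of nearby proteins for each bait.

Labelling conditions will be set separately for each compartment and preparation before any material is collected for proteomics. The draft recipe can deposit most biotin on extracellular matrix several micrometres from the enzyme, probably because radicals outnumber local targets. Both omission controls would still be clean, since distant labelling requires the same ingredients.

1. Locate the label. We will co-stain bait and biotin and record the distance between their peaks through the entire tissue depth. At least one bait will lie far from matrix, because an adjacent bait cannot expose displacement.

2. Reduce radical production. This is the decisive step. We will test 500, 50, 40, 20 and 10 µM substrate, holding incubation at 30 minutes and the reaction at one minute with 1 mM peroxide. Secretory baits will also be tested at 5 µM, as excess substrate can shift their label to the plasma membrane. A 15-second reaction is the alternative.

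3. Select a condition. Each cell will be scored as R = (bait-domain intensity − background) / (matrix intensity − background). We require high R, coincident peaks and signal that is detectable across repeats. Dim local staining will prompt inspection of distant structures before any increase in substrate or permeabilisation.

4. Identify remote signal. Labelled, fixed samples will be digested with 0.05% collagenase for 30 minutes. Loss of the remote signal will implicate matrix, and higher laser power will then be used to seek weak local label.

5. Recalibrate for collection. Whole organs may need several times more substrate than dissected pieces, so we will repeat the series on them and image the final conditions.

The supporting evidence is limited to HRP imaging in one tissue. Its application to APEX2 is inferred from shared chemistry, and improved proteomic specificity is unverified. We will therefore check the location of leading hits independently.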